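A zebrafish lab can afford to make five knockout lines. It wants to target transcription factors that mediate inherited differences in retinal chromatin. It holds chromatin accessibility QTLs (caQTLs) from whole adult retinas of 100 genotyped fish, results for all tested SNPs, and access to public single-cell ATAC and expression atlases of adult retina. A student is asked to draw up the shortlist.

**1. Why not choose the top five motifs from a retina-wide disruption test?**

That ranking favors factors active across the retina. A regulator confined to Müller glia touches few peaks, and unrelated caQTLs and idle motif matches wash out its enrichment. It might never be considered for a knockout.

**2. Which analysis should precede the choice?**

Use the ATAC atlas to list each cell type's accessible regions. Within each list, compare caQTLs against tested, non-associated SNPs from those very regions, so that normal motif content cannot create a hit. Score both alleles, count SNPs that do and do not alter each motif, and apply Fisher's exact test. Correct over all motifs and lists, then add broadly acting candidates from the retina-wide test.

**3. How do the hits become five genes?**

Collapse similar motifs, which may represent one factor. Prefer genes expressed in the cells where the affected regions are open. Do not rank by p-value alone, because restricted factors may have only a few dozen supporting caQTLs. The choices remain hypotheses until tested by knockout or binding assays.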